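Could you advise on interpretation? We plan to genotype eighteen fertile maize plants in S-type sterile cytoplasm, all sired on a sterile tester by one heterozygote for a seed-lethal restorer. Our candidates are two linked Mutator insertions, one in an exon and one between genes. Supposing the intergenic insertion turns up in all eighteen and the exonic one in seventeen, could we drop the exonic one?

I wouldn't drop it. You would be eliminating a candidate for a single departure from the ideal pattern, with no independent test. Rules like that reject unusual true cases and make the survivor look better than it is. People who dismiss blot bands of the wrong size can miss the junction protein claudin-23, which in colon cells can run several times too large, probably in detergent-resistant assemblies.

Your seventeen of eighteen is the odd-sized band. The exceptional plant could be a recombinant that excludes the exonic insertion. It could also be a recombinant that owes its fertility to something else, in which case you would pursue a bystander.

New restorer mutations arise at many loci in S cytoplasm, and pollen selects them strongly, so a fertile plant can lack the very allele you are cloning. Keep both candidates, and anything else present in at least fifteen plants. Repeat the exception's PCR, then cross it with a known S-cytoplasm heterozygote. About half defective kernels would show allelism and count against the exonic insertion. Normal kernels would indicate a separate restorer, and you should leave that plant out of the comparison.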